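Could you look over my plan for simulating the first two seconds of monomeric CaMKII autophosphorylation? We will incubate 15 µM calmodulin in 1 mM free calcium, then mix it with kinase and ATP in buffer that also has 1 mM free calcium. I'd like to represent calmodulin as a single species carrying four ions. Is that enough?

Yes. Tracking only fully loaded calmodulin can predict far more activation than lobe-by-lobe kinetics when loading is calculated at equilibrium, calcium is limiting and the readout is fast. Your calmodulin, however, is loaded beforehand and stays in saturating calcium after mixing, so one species is sufficient even over two seconds.

Set the starting concentration of fully loaded calmodulin to its total after dilution. Model its binding to kinase, the pairing of bound subunits, and phosphorylation within pairs at about 1 per second. Go ahead with the single-species model.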